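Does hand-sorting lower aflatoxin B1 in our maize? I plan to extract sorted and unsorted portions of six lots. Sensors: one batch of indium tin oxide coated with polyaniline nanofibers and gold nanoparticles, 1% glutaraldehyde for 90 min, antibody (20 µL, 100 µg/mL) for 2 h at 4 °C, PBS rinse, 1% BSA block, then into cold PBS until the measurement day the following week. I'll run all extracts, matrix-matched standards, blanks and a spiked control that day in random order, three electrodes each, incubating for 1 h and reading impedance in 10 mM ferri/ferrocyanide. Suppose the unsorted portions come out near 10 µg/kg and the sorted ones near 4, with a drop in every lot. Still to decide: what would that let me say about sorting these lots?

Toxin binding to the antibody changes the electrode's impedance, which the matrix-matched standards convert to concentration. Could a week in cold PBS cost some antibody activity? Perhaps a little, but the antibody is covalently attached, and every sensor, including those for the standards, will be the same age. Any loss is absorbed into that day's calibration and cannot favour sorted portions.

I could therefore say that hand-sorting lowered aflatoxin B1 in these lots by about 60%, or 6 µg/kg. Six drops out of six gives a two-sided sign-test p of about 0.03. I'll average the triplicate electrodes and report the paired reduction with its confidence interval, using lots as replicates.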